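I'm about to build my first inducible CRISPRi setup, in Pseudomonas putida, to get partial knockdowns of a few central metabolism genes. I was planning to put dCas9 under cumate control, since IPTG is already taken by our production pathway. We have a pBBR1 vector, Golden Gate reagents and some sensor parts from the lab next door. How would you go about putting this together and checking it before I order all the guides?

Cumate is a good choice in KT2440, though strains such as F1 degrade it. I'd assemble constitutive cymR, cumate-controlled dCas9 with a modest RBS, and a constitutive sgRNA with a Golden Gate dropout. Check that pBBR1 and its marker are compatible with your production plasmid. If the borrowed repressor is Marionette's CymR^AM, keep its P_CymRC promoter but restore Ser110 and Ala171, since the evolved residues add leak and narrow titration on pBBR1.

That may differ in P. putida, so first test both versions there with GFP at 0 to 1 mM cumate. Then target a chromosomal fluorescent reporter and one real gene, choosing the nontemplate strand near the start. Compare against a nontargeting guide, with and without cumate and IPTG, measuring growth and knockdown after five or more doublings.

Leak is the usual problem. If you see uninduced knockdown, move dCas9 into the chromosome with mini-Tn7. If titration is too steep, use mismatched guides at full induction. Then order three guides per gene.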